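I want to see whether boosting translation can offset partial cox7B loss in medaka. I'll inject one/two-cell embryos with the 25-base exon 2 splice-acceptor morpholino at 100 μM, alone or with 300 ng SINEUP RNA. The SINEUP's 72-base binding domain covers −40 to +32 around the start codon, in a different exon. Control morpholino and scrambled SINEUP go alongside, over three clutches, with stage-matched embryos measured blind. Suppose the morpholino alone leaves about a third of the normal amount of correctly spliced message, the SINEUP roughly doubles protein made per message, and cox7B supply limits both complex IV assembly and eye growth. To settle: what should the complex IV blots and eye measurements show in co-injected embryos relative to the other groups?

The obvious expectation is a partial rescue. One third of the normal message, translated twice as efficiently, gives roughly two thirds of normal cox7B protein.

That could fail if the morpholino blocked the SINEUP's binding site or left it no functional message to act on. However, the morpholino binds the exon 2 splice acceptor in pre-mRNA, while the SINEUP binds around the start codon in another exon, so they neither compete for a site nor have complementary targeting sequences. The correctly spliced third carries the full SINEUP site and coding sequence. Mis-spliced transcripts may also bind the SINEUP, but they will not supply normal protein, and the estimate does not count on them.

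The partial rescue therefore holds. Co-injected embryos should show more complex IV and larger eyes than embryos given the splice morpholino alone or with scrambled SINEUP, and those two groups should look alike. Complex IV should remain below control-morpholino levels, at very roughly two thirds versus one third without rescue, and eye size should recover towards normal, though not necessarily in proportion.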